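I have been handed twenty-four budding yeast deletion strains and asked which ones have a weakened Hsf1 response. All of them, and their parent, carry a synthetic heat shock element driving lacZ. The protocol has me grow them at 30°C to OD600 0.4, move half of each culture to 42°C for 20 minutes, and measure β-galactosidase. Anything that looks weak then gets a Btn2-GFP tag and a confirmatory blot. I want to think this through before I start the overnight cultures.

These numbers arise when a stress activates Hsf1, Hsf1 drives a particular promoter, and the cell makes the protein I assay. Each reading therefore depends on the pairing of stress and reporter. That causes trouble when a reporter validated with heat is trusted for something else. HSE-lacZ can detect peroxide yet barely register glucose starvation, while Btn2-GFP can do the reverse. For those treatments I would pilot both types and accept a candidate from either, since demanding agreement could discard both responses.

My only treatment, though, is 42°C, applied to exponential cells. Both reporters respond strongly to that, so screening with one and confirming with the other is reasonable.

I will follow the protocol. For each strain, I will divide heated activity per milligram of protein by that of its 30°C half, then compare with the parent across independent cultures. Reports on these reporters vary between labs, so I will check that the parent induces clearly in the first assay and on the first blot.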